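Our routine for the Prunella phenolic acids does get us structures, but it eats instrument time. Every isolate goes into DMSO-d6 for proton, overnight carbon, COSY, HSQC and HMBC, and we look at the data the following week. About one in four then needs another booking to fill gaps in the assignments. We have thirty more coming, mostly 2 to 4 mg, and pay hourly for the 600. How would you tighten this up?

I'd drop the routine overnight carbon and check each proton spectrum before anything long runs. The carbon is probably most of your bill, and the week's delay turns fixable problems into second bookings.

Screen every isolate with LC-MS and a ten minute proton, on a cheaper instrument if possible. Check that the lines are sharp and the carbon-bound protons match the likely structure. Count even when the spectrum looks tidy, because in DMSO-d6 salvianolic-type acids can lose aromatic and oxymethine signals to broadening while the rest stay sharp. Known compounds can often stop there, with an HSQC or co-injection for support.

Fix broad or incomplete spectra before going further. These acids can lose signals through partial salt formation, exchange or trace metals, and extra scans rarely recover them. If the count is short, add a few microlitres of D2O to the same tube and recount, including any new broad peaks. If signals are still missing, run HSQC and HMBC warm in that session, starting around 55 °C, before assigning ring substitution. This may not rescue every isolate, so next try 1 to 2 µL of TFA, and if necessary EDTA followed by an acidic C18 cleanup. Test two previous troublemakers this way, and compare methanol-d4, which often gives sharper lines and easier recovery. Adopt whichever preparation works for the batch, keeping DMSO for poor solubility, hydroxyl correlations (before adding D2O) or literature matching. Avoid storing samples in acidified methanol, as they esterify.

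For the unknowns, use 3 mm tubes with about 180 µL if you have a cryoprobe. Start with COSY at 2 scans, edited HSQC at 2 to 4 and an 8 Hz HMBC at 16 to 32, each with about 256 increments. That comes to roughly three to five hours, though a room temperature probe will need longer. Non-uniform sampling at 50% can halve the HSQC time, and the HMBC time too when signal is good.

Have someone spend fifteen minutes accounting for every carbon while the sample is still in the changer. Leave an hour spare per session for a 5 Hz HMBC to find weak links, or a band-selective one for crowded aromatic and carbonyl carbons. Save direct carbon spectra for new compounds you will publish and unresolved quaternaries.

Before starting, sort your old rebookings into weak signal, overlap and broadening, so you know which fix matters most. Then trial the routine on five isolates.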